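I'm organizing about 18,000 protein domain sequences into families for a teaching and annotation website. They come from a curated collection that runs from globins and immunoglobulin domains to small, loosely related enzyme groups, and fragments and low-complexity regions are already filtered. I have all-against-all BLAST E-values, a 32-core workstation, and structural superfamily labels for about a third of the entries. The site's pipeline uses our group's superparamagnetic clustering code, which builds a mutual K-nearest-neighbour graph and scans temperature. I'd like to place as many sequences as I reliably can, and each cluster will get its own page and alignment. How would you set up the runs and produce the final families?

Your collection's uneven density is likely to matter more than the precise run settings. Computing time should be no obstacle for a sparse graph of this size. Chaining through shared domains or biased composition is also a minor concern, since these are filtered single domains. E-values depend on length and can round to zero, but the usual capped negative logarithm should serve adequately.

The mutual-neighbour rule suppresses spurious links, but it also excludes legitimate members. A divergent globin may list only globins as neighbours while appearing on none of their lists, because closer relatives fill every slot. It then has no edges, and no temperature can recover it. Groups of near-identical sequences can become islands for the same reason. Raising K helps, although it risks admitting weak links among your small enzyme groups. I am fairly confident you will see this loss, but cannot say how large it will be, and cluster purity would hide it because fragments of families look perfectly pure.

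Temperature likewise selects for density as well as relatedness. Loose enzyme families may dissolve before the tight groups have separated, so a single cut is unlikely to suit everything. Your structural labels can reveal false merges, but splitting a superfamily is often correct, since its members may be too distant for BLAST or a useful alignment.

I would run the existing code on hits below about 0.001, with K at 10, 20, 40 and 80, and take the largest K that keeps labelled clusters nearly pure. Select each cluster over its own stable temperature range, keeping the parent where nested choices compete and it remains pure. Then build a profile HMM from each cluster's alignment and search the unplaced sequences and tiny islands against them. Accept matches covering most of the domain with a clear lead over the next family, calibrating the cutoff on your labelled entries, and leave the remainder unassigned on the site.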